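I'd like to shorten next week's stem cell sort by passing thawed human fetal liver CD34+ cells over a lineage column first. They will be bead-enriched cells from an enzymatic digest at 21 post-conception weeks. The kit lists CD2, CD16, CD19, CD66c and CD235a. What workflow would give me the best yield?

The CD66c in that kit stands out. Like CD33, it is widely expressed on fetal liver CD34+ cells at this stage, so the column would target much of your preparation, potentially including stem cells.

Using that kit would first require showing, in two donors, that hardly any phenotypic stem cells would be removed, then verifying recovery on a small trial column. For next week, skip the column or choose a cocktail free of both antibodies, and sort live CD34+CD38−CD45RA−CD90+CD49f+ singlets with neither marker in your dump.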